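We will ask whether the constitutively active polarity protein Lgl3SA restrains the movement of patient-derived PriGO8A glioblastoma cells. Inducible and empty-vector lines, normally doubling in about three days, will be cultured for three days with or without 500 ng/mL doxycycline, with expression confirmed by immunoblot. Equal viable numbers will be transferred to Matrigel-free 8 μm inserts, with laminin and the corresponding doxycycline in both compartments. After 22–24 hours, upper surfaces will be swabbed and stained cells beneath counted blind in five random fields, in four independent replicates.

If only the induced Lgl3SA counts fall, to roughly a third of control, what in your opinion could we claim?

My first thought is that a count beneath a membrane reflects cell number as well as movement, so Lgl3SA might simply slow division. But equal viable numbers are loaded after induction, and with a three-day doubling time, controls would increase only about 1.25-fold during the assay. Even complete arrest would leave roughly 80% of the control count, far above a third. Death would have to remove more than half the remaining cells in a day, which seems unlikely for cells still viable after three days of expression.

Next I wonder what else doxycycline does. It can affect mitochondrial translation and metalloproteinases, but the treated empty-vector cells receive the same dose and their counts hold up. Its presence in both compartments also maintains induction without creating a gradient.

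Then there is laminin, which gives the cells their grip. Could induced cells detach during transfer, swabbing or staining? All groups share that handling, so I would need a selective loss of about two-thirds of them. Nothing here suggests so severe an attachment defect, and subtler adhesion changes could be part of how a polarity protein restrains movement.

I think we could claim that induced Lgl3SA reduces PriGO8A migration through laminin-exposed transwell membranes by about two-thirds, an effect that neither doxycycline nor slower proliferation explains. I would call it motility, since there is no Matrigel barrier to test invasion and no imposed gradient to test chemotaxis. Whether Lgl3SA acts directly on polarity or through a change in cell state, such as differentiation, remains a separate question.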